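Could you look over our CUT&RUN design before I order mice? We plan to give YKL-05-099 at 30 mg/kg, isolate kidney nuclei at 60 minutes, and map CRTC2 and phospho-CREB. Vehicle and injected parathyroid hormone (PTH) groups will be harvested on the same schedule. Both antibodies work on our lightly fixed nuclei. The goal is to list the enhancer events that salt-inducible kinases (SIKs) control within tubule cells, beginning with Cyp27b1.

Your design would credit tubular SIKs with everything the drug does in the mouse. However, YKL-05-099 can raise circulating PTH, which both frees CRTC2 and activates CREB phosphorylation. You could see a severalfold phospho-CREB gain that comes from the hormone. I would proceed this way.

1. Run a serum pilot before making libraries. Measure PTH and FGF23 at about 0.5, 1, 3, 6 and 24 hours after drug or vehicle. FGF23 suppresses Cyp27b1 and may blunt later expression. Calcium and phosphate can stay steady while PTH climbs, so they are no shortcut. Reports of the PTH rise are inconsistent, which makes your own one- and three-hour samples essential.

2. Add a chemically unrelated inhibitor, such as SK-124, and verify in that pilot that it leaves PTH alone. Keep the PTH group, and give every treatment a matched vehicle. These first two steps matter most.

3. Choose harvest times separately. One hour is reasonable for the inhibitors' chromatin effects, and three to six hours for mRNA. After injected PTH, renal enhancer phospho-CREB peaks around 30 minutes and can be gone by 60, so your positive control could look blank. Confirm the timing with CUT&RUN.

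4. Use CRTC2 to report SIK inhibition and phospho-CREB to report upstream signaling. For each enhancer, calculate fold change = treated normalized read density / vehicle normalized read density. Look at raw counts too, since sparse baselines exaggerate ratios.

5. List events common to both inhibitors as probably on-target. List those seen only with PTH and a PTH-raising drug as probably indirect. An absent response to SK-124 counts only if that compound recruited CRTC2.

6. Repeat with PTH or its receptor blocked. Hormonal events should vanish while direct ones remain. Until then, differences in potency or off-target activity could also explain any disagreement between the compounds.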